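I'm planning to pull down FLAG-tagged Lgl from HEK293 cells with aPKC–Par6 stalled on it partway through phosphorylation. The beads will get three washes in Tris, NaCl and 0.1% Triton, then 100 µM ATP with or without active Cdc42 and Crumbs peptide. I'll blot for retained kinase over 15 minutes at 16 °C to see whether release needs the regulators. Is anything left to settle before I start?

Yes, you are assuming that the complex leaves its cleanup in the state in which it entered. Preparative steps often take more than intended, beginning with whatever is least firmly attached. When cells growing out of heart tissue are harvested with protease in serum-free culture, the enzyme probably takes the dish's adhesive coating too, and poor later harvests get blamed on exhausted tissue.

Your vulnerable component is the ADP remaining from the kinase's last reaction. Those washes probably empty the pocket, so ATP can enter without the slow exchange that the regulators are thought to speed up. Most of the kinase will leave with ATP alone, and you could wrongly dismiss Cdc42 and Crumbs.

Add one step. Move the washed beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂, and preincubate half with 10 µM ADP. Lengthen loading until release by ATP alone falls no further. Then run your comparison on both halves, including buffer-only and regulator-only tubes, with no nucleotide-free wash after loading.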